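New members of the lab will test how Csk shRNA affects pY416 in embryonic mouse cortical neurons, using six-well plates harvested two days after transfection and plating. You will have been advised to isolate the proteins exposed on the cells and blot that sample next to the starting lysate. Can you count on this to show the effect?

Yes. In this preparation, knockdown raises the surface-associated share of pY416, whereas lysate alone shows hardly any difference.

1. Biotinylate intact knockdown and control cells at 4°C, then quench, so that only surface proteins are tagged.
2. Lyse without SDS, because the kinases must remain attached to those proteins.
3. Save an input as your reference, and capture the remainder on streptavidin.
4. Blot both for pY416 together, matching handling and loading so that wells are comparable.
5. Compare pull-down-to-input ratios, and since shared increases cancel, always report both signals.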